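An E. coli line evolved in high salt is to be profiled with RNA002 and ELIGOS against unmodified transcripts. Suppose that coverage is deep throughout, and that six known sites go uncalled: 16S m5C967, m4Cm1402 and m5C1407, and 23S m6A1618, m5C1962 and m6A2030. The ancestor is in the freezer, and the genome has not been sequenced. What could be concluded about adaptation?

The six observations look equivalent because all are blanks. Yet a blank can mean either that something has gone or that the method never could see it, and the two can occur side by side among targets of identical chemistry.

Counting six losses would invent a sweeping retreat from methylation, since five of these sites are normally missed in wild type too. Deciding that the method simply cannot see m6A would sacrifice the one real lead, since A2030 is normally called. Why it differs from A1618 is unknown, and not every laboratory finds the same pattern.

The provisional conclusion is five undetermined sites and a candidate reduction in RlmJ methylation at A2030, with no link to adaptation yet shown. Each blank must be judged against the same site in wild type, so thaw the ancestor and process it identically. If it gives the A2030 call, search about five nucleotides on either side in the evolved line, then compare error rates. A rate like the transcript's supports loss, an intermediate rate suggests partial methylation, and an ancestral rate suggests a threshold artefact. Finally, examine rlmJ and its promoter, and confirm by SELECT or oligonucleotide mass spectrometry.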